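Cloudy sea buckthorn juice scatters light, so analysts often filter its extracts before a colour test for phenolics. The readings then fall, by different amounts in different samples, probably because reactive compounds leave with the particles.

Microbiologists measure bacterial films by staining them and dissolving the dye in ethanol. Treated films can hold back more dye than controls, hiding a real increase in staining. Both methods throw away an unequal share of what they measure.

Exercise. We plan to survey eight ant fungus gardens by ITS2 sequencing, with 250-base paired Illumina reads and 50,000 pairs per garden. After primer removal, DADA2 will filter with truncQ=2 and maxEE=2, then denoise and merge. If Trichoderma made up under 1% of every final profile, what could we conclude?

Solution. Data are discarded before proportions are calculated, so anything especially liable to rejection will be undercounted. The rejected pairs correspond to the juice particles and the undissolved dye, and the merged pairs to the liquid that gets measured. We could therefore call a common fungus rare, while overestimating its neighbours.

For Trichoderma the danger is known. Its forward reads can collapse in quality near base 125, and then fail filtering or merging even when it dominates. We cannot yet conclude that it is scarce. Trim every sample with paired-end Trimmomatic, using SLIDINGWINDOW:5:20, before filtering with truncLen=0. Check that mates retain 12 bases of overlap, then compare each genus's counts with and without trimming.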